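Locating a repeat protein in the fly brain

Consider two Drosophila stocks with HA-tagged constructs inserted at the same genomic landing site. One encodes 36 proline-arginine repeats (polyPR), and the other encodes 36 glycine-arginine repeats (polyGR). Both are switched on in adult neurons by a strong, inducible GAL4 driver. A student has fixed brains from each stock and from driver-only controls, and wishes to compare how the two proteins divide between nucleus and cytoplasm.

The informative detail is that these repeats are short and overexpressed. PolyPR made in this way can be stained and is typically nuclear, so conventional immunofluorescence suits the question.

A shared insertion site and tag offer less assurance when hundreds of repeats are expressed from an endogenous promoter, as in knock-in mice. Under those conditions, polyGR may be conspicuous while polyPR is invisible to both tag and repeat antibodies. Expression must then be established from shared transcript sequence and an immunoassay of denatured lysate. The flies meet neither condition, and the student can go straight to microscopy.

The brains should be stained together for HA, DNA and a neuronal marker, then imaged at identical settings without saturation. After subtracting the background measured in driver-only brains, the student divides mean nuclear intensity by mean cytoplasmic intensity for each cell. Thin optical sections help because fly neuronal cell bodies have only a narrow rim of cytoplasm. Ratios are averaged within each brain before the stocks are compared.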